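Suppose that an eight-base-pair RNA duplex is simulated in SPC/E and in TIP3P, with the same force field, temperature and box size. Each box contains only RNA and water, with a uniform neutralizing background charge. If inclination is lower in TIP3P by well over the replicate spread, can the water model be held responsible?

Changing a solvent model often means changing its companion parameters too, so that one named variable takes credit for two. In ordinary RNA simulations, the potassium supplied for SPC/E binds more at the major groove and phosphates, and accounts for most of the extra inclination. Separating the causes then requires exchanging ion sets and counting bound ions.

That effect needs explicit ions, and these boxes have none. The background charge is the same in both and cannot gather in a groove. The difference can therefore be assigned to the water model. Average inclination over the central four pairs, and report the gap with its replicate spread as a water effect under ion-free conditions.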